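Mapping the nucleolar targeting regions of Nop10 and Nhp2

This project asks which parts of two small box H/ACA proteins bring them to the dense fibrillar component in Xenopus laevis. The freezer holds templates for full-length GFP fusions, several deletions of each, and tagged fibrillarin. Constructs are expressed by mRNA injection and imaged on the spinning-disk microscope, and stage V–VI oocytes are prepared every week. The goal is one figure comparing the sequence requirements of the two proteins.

1. Pilot Nop10 in embryos as well as oocytes. This choice matters most. Oocyte nucleoli predate the injection, and tagged Nhp2 joins them while Nop10 and dyskerin do not detectably do so. Stable core subunits probably find their places filled and seldom released, whereas dividing cells assemble fresh complexes. The evidence is limited and qualitative, and exchange is unmeasured. Embryos work for dyskerin, but your pilot must decide for Nop10.

2. Run full-length fusions first, with fibrillarin as the positive control. Deletions are uninformative wherever the parent protein fails to accumulate.

3. Give oocytes about 1 ng of mRNA, wait one to three days, and isolate nuclei under oil to retain soluble protein. If that fluorescence hides the nucleoli, isolate other nuclei in oocyte Ringer's solution and allow 20 minutes for it to escape.

4. Give one- or two-cell embryos 100–500 pg and image about a day later, after gastrulation, when nucleoli have formed. These are general starting doses, so titrate to the lowest clearly visible one.

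5. Subtract background and divide nucleolar by nucleoplasmic intensity. Use unwashed nuclei, because washing lowers the denominator. Values near or below one mean no enrichment.

6. If an intact, nuclear fusion fails in oocytes while fibrillarin works, test it in embryos before changing tags. Extra mRNA is unlikely to overcome occupied sites.

7. Where the full-length protein localizes, mutate partner-binding sites separately from disordered regions, and check that deletions spare those sites. Lost binding alone can reduce Nhp2 enrichment. Interpret unchanged mutants cautiously, since endogenous protein may mask an effect.

8. Fuse a red-tagged version of any poorly enriched mutant to an anti-GFP nanobody and coexpress GFP-fibrillarin. Recruitment shows that the mutant can still enter the compartment.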